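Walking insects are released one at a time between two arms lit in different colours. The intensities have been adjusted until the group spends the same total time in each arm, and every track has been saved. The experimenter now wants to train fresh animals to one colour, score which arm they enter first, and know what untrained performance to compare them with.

Ignoring switching, time in an arm is the fraction entering, p, times their mean stay, d. Equal time therefore means pA/pB = dB/dA. If A holds animals twice as long, matching dims it until only a third enter it first, so the baseline need not be 50:50.

Since first entry will be scored, measure it at several intensity ratios using the planned trial length. Fit it against log ratio, take the 0.5 point, and confirm with fresh animals. Separately plot each arm's occupancy every second, because balancing entries may leave time unbalanced.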